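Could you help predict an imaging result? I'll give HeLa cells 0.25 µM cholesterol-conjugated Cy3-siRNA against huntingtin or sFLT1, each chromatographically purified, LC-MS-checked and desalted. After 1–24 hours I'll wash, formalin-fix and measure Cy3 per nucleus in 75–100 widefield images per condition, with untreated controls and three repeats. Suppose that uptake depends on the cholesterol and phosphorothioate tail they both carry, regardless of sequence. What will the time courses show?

The prediction follows from what the two compounds share. Cholesterol promotes association with the plasma membrane, and the phosphorothioate tail adds protein binding that assists endocytosis. If those features determine uptake, equal concentrations should enter HeLa cells at equal rates. The abundance of the target mRNA should matter little, because most internalised siRNA remains in endosomes and only a small fraction reaches the silencing machinery.

One possible complication is that the compounds come from separate syntheses. Differences in free dye, unlabelled strand or missing cholesterol could change the fluorescence and be mistaken for a sequence effect. However, a gap of roughly 20–30% would require a comparably large difference in labelled, intact material, or substantial free dye. Chromatographic purification separates these species well, LC-MS confirms the intended conjugate, and desalting removes residual small molecules. Remaining differences are more likely to be a few per cent to about ten per cent, including concentration error, and would not change the pattern.

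Cy3 brightness also depends somewhat on neighbouring bases, so equal uptake need not produce exactly equal intensity. Any such effect should be a modest, roughly constant scaling, with little influence on the shape of the curves. Washing, fixation and out-of-focus widefield light should affect both compounds alike.

The huntingtin and sFLT1 time courses should therefore essentially overlap. Cy3 per nucleus, taken as cellular fluorescence divided by the number of nuclei, should exceed the untreated background within the first hour or so, rise over the following hours, and probably increase more slowly towards 24 hours. Early images should show membrane-associated and peripheral signal, followed by increasingly bright cytoplasmic and perinuclear puncta. Untreated cells should stay at background, and neither sequence should show a meaningful uptake advantage.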